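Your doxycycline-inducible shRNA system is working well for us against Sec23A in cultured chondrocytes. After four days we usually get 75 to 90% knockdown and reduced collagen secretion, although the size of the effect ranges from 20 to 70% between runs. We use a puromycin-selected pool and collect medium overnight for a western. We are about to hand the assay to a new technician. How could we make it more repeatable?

First plot each run's secretion against remaining Sec23A protein. Your knockdown leaves 10 to 25%, a 2.5-fold range, and a process can tolerate substantial loss and then fail steeply. That doesn't hold everywhere, so check it for Sec23A. If the effect tracks knockdown, refresh doxycycline every 48 hours, try a day or two longer, and set a minimum knockdown where the effect levels off.

Standardize the collection too. Fix the seeding density and add freshly made ascorbate (50 µg/ml) daily and at collection, because collagen folding depends on it and it decays quickly. Wash, then collect in a fixed volume for exactly 16 hours.

Measure collagen as the ratio of medium to lysate, within the blot's linear range, with uninduced wells alongside. Rerunning saved samples from strong and weak runs on one gel will show whether the western is responsible.

Bank early-passage cells and limit passaging, as pools drift and chondrocytes dedifferentiate.

Have the technician do two runs beside you using the written protocol.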